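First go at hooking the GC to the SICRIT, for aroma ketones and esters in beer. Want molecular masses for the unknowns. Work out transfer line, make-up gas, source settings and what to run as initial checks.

I'd use humidified nitrogen and positive mode, which favour protonated molecules. The water is essential: in very dry gas, energetic proton transfer, probably from N₂H⁺, can fragment small ketones almost completely, and possibly esters too. These are starting values.

1. Run deactivated fused silica through a transfer line at 250 °C, heated right up to the source, since cold spots cause tailing.
2. Use a wax column with helium at 1 to 1.5 mL/min. Hold 40 °C for 3 minutes, then ramp at 6 °C/min to 230 °C.
3. Supply nitrogen through a water bubbler, slightly exceeding the MS inlet draw (often around 1 L/min), and vent the excess. Allow ten minutes to equilibrate.
4. Start near 1.5 kV and 15 kHz, scanning m/z 50 to 350. Keep inlet voltages gentle, as esters fragment easily.
5. Check mass calibration, leaks and a blank, from m/z 10 if possible. You want water clusters at 37 and 55, whereas 29, 30 and 32 mean dry gas. Then inject about 1 ng each of 2-heptanone (115.112), ethyl hexanoate (145.122) and isoamyl acetate (131.107). Tune for intact ions, then check that five repeats agree within about 10%.
6. Try SPME on 5 mL of degassed beer with 1.5 g of salt, for 30 minutes at 40 °C. Expect suppression around ethanol.

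Before assigning a mass, look for coeluting ammonium adducts, 17.027 above the protonated molecule, water adducts, 18.011 above, and dimers. Ethyl esters can lose 28.031, and acetates 60.021. If only fragments appear, check the bubbler, then try a little ammonia dopant. Get retention indices from an ethyl ester series, since alkanes respond awkwardly here.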